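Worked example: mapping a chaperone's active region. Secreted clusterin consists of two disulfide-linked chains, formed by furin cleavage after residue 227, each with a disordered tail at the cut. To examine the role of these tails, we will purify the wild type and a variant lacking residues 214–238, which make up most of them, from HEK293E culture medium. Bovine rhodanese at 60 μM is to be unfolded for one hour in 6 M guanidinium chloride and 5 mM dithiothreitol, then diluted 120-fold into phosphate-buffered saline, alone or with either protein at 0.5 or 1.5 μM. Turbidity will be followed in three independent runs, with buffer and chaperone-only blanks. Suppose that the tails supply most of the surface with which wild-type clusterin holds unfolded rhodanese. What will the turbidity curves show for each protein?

Dilution gives 0.5 μM rhodanese, so clusterin is present at 1:1 or 3:1. The remaining 50 mM guanidinium cannot keep rhodanese soluble, and it aggregates. About 40 μM dithiothreitol also carries over, but this is too little to reduce folded clusterin appreciably during a short assay, and both proteins receive it. Protection therefore depends on the available binding surface, most of which the variant lacks.

The blanks should stay flat, while rhodanese alone gives turbidity that rises and then plateaus. Wild-type clusterin should suppress that rise, partly at 0.5 μM and strongly at 1.5 μM. The variant's curves should lie close to rhodanese alone, with at most modest protection at 1.5 μM.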